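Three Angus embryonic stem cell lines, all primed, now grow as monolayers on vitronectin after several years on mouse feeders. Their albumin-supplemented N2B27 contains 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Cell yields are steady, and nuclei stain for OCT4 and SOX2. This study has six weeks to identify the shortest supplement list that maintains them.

**Main test.** IWR-1 is the likeliest candidate for removal, because it appears to oppose WNT from feeders that are now gone. Each line will be grown with and without IWR-1, crossed with 0 or 3 µM CHIR99021, for four to five passages. Withdrawal alone could not distinguish low WNT exposure from lost WNT sensitivity. Feeder cultures deprived of IWR-1 will confirm that we can detect marker loss.

**Decision rule.** We will provisionally drop IWR-1 if withdrawal preserves yield and both markers, CHIR99021 alone abolishes the markers, and IWR-1 prevents that loss. Monolayer growth will not count as differentiation. If withdrawal alone reduces staining, we will retain the inhibitor and investigate leftover fibroblasts or the cells' own WNT.

**Growth factors.** We will omit each separately, expecting death after about two passages without FGF2 and differentiation without Activin A.

**Limits.** Experience elsewhere is mixed, so every line must pass individually. Six weeks cannot establish lasting stability. Stocks will stay on IWR-1 until extended culture, karyotype and differentiation have been verified without it.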